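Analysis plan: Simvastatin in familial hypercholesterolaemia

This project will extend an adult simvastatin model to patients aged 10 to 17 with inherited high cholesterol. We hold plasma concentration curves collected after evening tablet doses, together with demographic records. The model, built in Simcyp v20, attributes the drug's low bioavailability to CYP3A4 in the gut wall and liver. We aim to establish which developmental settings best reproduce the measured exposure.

Design. Hepatic and intestinal CYP3A4 ontogeny will be varied independently. Merely swapping liver profiles would also replace Salem's maturing intestinal curve with Upreti's default of no intestinal ontogeny. Because much of a simvastatin dose is lost in the gut wall, an intestinal error could then be blamed on the liver.

Simulations. Salem and Upreti will first be compared with the maturing gut curve entered in both, then with a flat curve, and finally with Upreti's hepatic parameters entered for the gut. CYP3A5 ontogeny will be identical throughout. Exported enzyme abundances, Fg and clearance by age will document what changed. Additional enzyme in either organ should reduce AUC.

Selection. With FE defined as predicted/observed, we will report bias as 10^mean(log10 FE) and absolute average fold error as 10^mean(|log10 FE|). The preferred pairing will combine low absolute error, at most 2, with an FE-versus-age slope close to zero. Should the better liver profile differ between gut curves, we will conclude that these oral data cannot resolve hepatic maturation.

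Limits. Support for using Upreti in both tissues is narrow, and findings elsewhere conflict. The analyst must check it against our observations, and a good fit will not establish intestinal biology.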